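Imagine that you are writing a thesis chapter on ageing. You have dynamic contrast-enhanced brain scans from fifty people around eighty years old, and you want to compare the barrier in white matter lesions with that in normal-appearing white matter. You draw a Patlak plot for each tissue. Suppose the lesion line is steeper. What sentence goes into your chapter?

Think of a porous garden hose. How much seeps out depends on how porous the wall is and how much wall there is. Your slope likewise combines permeability and vessel surface. The intercept, plasma volume or vp, is how much the hose holds, and in older brains it often rises with the slope. Different labs see different lesion patterns, so look at yours.

Choose comparison tissue at a similar depth from the cortex. Estimate the slope difference in a repeated-measures model, then rerun that same model with vp as a covariate. Put both estimates beside regional vp.

Is that certain to settle things? It will dependably tell you whether your conclusion changes with adjustment. Matching depth and adjusting are reasonable precautions, but they won't deliver permeability. A fat hose holds more water per unit of wall, so volume cannot substitute for surface, and adjusting can even conceal leakier walls. For permeability, you need surface estimated separately.

Your sentence, then, is "Lesions leaked more contrast agent per volume of tissue."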